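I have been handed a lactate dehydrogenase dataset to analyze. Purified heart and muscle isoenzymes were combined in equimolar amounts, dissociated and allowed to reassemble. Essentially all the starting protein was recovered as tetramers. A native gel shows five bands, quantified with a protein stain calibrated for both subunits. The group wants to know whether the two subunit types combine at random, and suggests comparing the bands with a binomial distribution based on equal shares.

My first question is whether the proportion supplied equals the proportion assembled. That can fail when subunits are made in cells and compete for limited places. In oocytes, equal cRNA doses of human BK β2 and mouse β3a give β2-like currents. In such a case I would titrate the weaker competitor upward and fit one common conversion factor before judging assembly.

Here, though, the inputs were measured as protein, and essentially all of it ended up in tetramers. Neither subunit can have been left out. Mass balance fixes the heart subunit fraction at one half, so a fitted advantage would have nothing to describe.

I will use the suggested calculation. The fraction with k heart subunits is C(4,k)p^k(1 − p)^(4 − k), which for p = 0.5 gives proportions of 1:4:6:4:1. I will divide each band by its lane total and compare it with that prediction, allowing for measurement error. Excess protein in the outer bands would suggest that like subunits prefer each other, while agreement would be consistent with random assembly.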